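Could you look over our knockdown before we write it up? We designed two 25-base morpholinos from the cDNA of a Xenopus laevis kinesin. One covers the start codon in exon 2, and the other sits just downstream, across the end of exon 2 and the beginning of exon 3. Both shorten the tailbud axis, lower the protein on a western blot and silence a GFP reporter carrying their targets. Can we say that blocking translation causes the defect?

A blot and a reporter are the usual evidence, but protein also falls when splicing fails, and an intronless reporter cannot reveal that. Your downstream oligo could cause intron 2 retention, since about 12 consecutive paired bases can suffice. Evidence for this is thin, so test it directly. Your start-codon oligo lies within an internal exon and could cause its skipping.

Map both targets onto genomic DNA, counting matches on each side of the junction. At your phenotyping dose, run RT-PCR from exon 1 to exon 3 for a shorter, skipped product, and from exon 2 to exon 3 for a product lengthened by the intron. Add an intronic primer if that intron is long.

Accept a larger band only if it survives DNase, requires reverse transcriptase and is enriched over control-injected siblings. Sequence abnormal products and look for premature stops. Quantify correctly spliced RNA against a reference transcript, because decay can hide faulty messages. Your two oligos corroborate the phenotype only if they do not overlap. Check splicing of close paralogues too.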